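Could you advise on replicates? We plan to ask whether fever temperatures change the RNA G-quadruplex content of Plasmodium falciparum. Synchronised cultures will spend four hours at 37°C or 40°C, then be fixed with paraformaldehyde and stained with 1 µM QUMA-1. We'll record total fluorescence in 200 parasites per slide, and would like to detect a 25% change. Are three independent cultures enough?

Before counting cultures, notice that one stain alone defines your quantity, in an organism other than the one where it proved selective. Transplanted markers often pick up additional material, and replication only measures the mixture more precisely. Neuroscientists meet something similar when sorting brain astrocytes with ACSA-2. Collecting every stained event brings in neuronal and blood vessel RNA, possibly because astrocyte membrane clings to other material.

Your unwanted contribution is DNA. If it stays constant, a 25% change in the RNA signal becomes a smaller change in the total. If heat delays DNA replication, you could report a loss of RNA quadruplexes that never occurred.

QUMA-1's preference for RNA in human cells doesn't appear to hold in fixed parasites, where much of the staining is nuclear and DNase-sensitive. No correction factor exists, so run a pilot at both temperatures with matched stages. Give permeabilised slides an hour at 37°C in buffer, DNase at about 0.12 U/µl, or RNases A and T1, and confirm DNA digestion with DAPI. Calculate your replicates from the variation between cultures in the signal that resists DNase and yields to RNase.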